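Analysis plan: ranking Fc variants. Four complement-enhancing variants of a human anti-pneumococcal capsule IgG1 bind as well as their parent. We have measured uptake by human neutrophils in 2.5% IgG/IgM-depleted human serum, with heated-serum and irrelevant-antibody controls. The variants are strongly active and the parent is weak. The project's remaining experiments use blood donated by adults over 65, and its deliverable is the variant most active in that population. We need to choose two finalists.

We will rank the variants on the existing human serum curves. Human complement can overstate a mutant's advantage when antibodies are being chosen for mice, whose complement may work better with the parent. Here every later experiment uses human blood, so the screen already contains the relevant complement and mouse serum is unnecessary. For each variant, we will divide the parent concentration by the variant concentration giving equal uptake, reporting a lower bound where needed. The two most potent variants will be confirmed in 5% normal human serum.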